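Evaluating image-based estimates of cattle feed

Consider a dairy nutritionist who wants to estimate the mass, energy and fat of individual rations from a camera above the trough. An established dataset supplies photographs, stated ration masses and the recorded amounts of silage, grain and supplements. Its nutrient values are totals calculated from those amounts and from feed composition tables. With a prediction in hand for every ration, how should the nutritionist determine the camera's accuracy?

The evaluation begins with an audit of the reference, however well established the dataset. A calculated total inherits the mistakes in its components. If a grain weight is grossly overstated, each nutrient total rises according to the grain's composition. The camera still sees a normal ration and appears to underestimate it severely.

Such records need not be common to dominate a score. When k of n references are too high by a large amount E, mean absolute error grows by roughly kE/n, whereas residual variance grows by roughly kE²/n. Because E is squared, root mean squared error and agreement limits suffer most.

The effect is known in Nutrition5k, a benchmark of photographed human meals. There, overstated weights in fewer than 1% of test dishes broaden the limits for mass, energy and fat as much as tenfold. That frequency cannot be assumed for cattle rations, but the same arithmetic governs them, and the distortion can be measured in three stages.

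First, screen the records with the predictions out of sight. Inspect the extremes of every target for impossible values, look for unusual amounts of each feed, and test whether the components sum to the stated ration mass. Screening total mass alone misses corrupt components within ordinary-looking rations.

Second, repair gross weight errors from independent evidence, such as the trough photograph, and recalculate the mass and all nutrients. A large prediction error does not count as such evidence, because some rations may simply be difficult to judge from an image.

Third, score the same predictions against the original and repaired references. With d defined as prediction minus reference, mean absolute error is the average of |d|, and the Bland–Altman limits are mean(d) ± 1.96 × SD(d). The difference between the two evaluations shows the influence of the errors found.

Publishing both, with a count of amended rations, is one workable way to retain comparison with earlier scores. The nutritionist should base the accuracy claim on the repaired reference.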